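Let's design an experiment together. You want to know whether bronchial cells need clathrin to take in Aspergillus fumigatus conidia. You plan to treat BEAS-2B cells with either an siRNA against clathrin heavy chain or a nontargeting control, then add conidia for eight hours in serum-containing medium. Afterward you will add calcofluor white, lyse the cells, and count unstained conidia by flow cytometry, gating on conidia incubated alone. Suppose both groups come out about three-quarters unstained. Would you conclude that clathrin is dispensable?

You shouldn't, because neither number tells you how many conidia went in. On BEAS-2B cells in serum, most of these conidia score as calcofluor-negative while they are still outside. They do so at three hours, before imaging shows any uptake. By your eight-hour endpoint some really have entered, but they are a small minority of those associated with cells. Your knockdown could block much of that real uptake, and you would still see a mostly negative population.

Some of you will want to improve the control by giving it the same serum and the same eight hours. But what is that well still missing? It has no epithelial cells, and the overcount survives the matching. Others will want to drop the serum. That doesn't give you clean internal and external populations either.

So ask where each conidium is. First, stain all the conidia with calcofluor before they meet the cells. The dye's job is now simply to help you find them. It isn't established whether prelabeling influences uptake, and you should give both groups the same labeled preparation.

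Second, at eight hours, wash and fix the cultures, and label the cell membranes with fluorescent wheat germ agglutinin. Five micrograms per milliliter for thirty minutes works.

Third, take confocal z-stacks from below the cells to above them. Please don't settle for one attractive plane, because a conidium resting on the surface can look swallowed in a single slice. Call it internal only when it lies within the cell outline in three dimensions.

Fourth, divide the internal count by all cell-associated conidia, inside plus attached, and multiply by one hundred. The inoculum is the wrong denominator, since much of it leaves with the washes.

Do that for the knockdown and for the nontargeting control, and let those two percentages decide what you say about clathrin.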